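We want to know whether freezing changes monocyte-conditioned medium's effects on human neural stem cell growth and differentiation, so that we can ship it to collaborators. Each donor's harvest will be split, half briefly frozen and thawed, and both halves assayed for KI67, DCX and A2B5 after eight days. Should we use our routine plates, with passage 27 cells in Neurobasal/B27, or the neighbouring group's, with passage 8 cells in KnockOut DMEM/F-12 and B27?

Donor variation is the usual concern, but splitting each harvest takes care of it.

The harder issue is that you hope to treat "no difference" as proof of equivalence. Two samples always look alike for an activity that the test cannot see, and cells can become blind to one activity, through their medium or history, while still sensing another.

Fresh and frozen halves might lower KI67 equally and leave DCX and A2B5 at baseline. You would approve shipping, even if freezing had destroyed the differentiation activity that your collaborators need.

Your routine plates invite that outcome. Neurobasal/B27 can suppress the marker response to monocyte medium without preventing the drop in proliferation, and cells in their twenties of passages can stop showing the glial increase. Why is unknown, and other lines may differ.

Use your neighbours' setup, with 2% B27 and cells kept below passage 10. Test both halves at 5%, 12.5% and 25%, against cell-free medium handled identically. Require the fresh half to raise DCX and A2B5 before you judge the frozen one. If it doesn't, check the plates with a known inducer, and leave the effect of freezing on differentiation undecided.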